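"The knockout changes nothing" is a tempting verdict when mice are immunised with protein heavily decorated with a hapten, a small chemical tag. But tag-binding B cells already dominate so completely that a gene's influence on competition is concealed. Sparser decoration can expose it. In general, an output pressed against its limit conceals changes beneath it.

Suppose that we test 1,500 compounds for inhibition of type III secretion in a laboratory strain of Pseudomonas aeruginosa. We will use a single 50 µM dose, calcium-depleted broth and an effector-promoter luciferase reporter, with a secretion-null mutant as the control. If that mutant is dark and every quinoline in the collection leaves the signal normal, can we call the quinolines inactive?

| Role | Immunisation | Screen |
|---|---|---|
| Perturbation | Gene deletion | Compound |
| Process of interest | Competition | Secretion |
| Output possibly at its limit | Dominance | Promoter activity |

The match is one of logic, and gives grounds to suspect that useful quinolines could be written off. In Yersinia, low-calcium yop reporters can miss secretion losses of 30–50%, probably because feedback needs roughly 70% inhibition. That threshold cannot be assumed for Pseudomonas.

Conclude only that expression is unchanged. To settle the matter, titrate known inhibitors, including a partial one, and plot light against secretion measured on gels. A trustworthy reporter should dim clearly when secretion falls by a third to a half. Unless it does, don't count on softer cutoffs, or on a weaker stimulus as in the mice. Measure secreted protein directly for all 1,500 compounds, aiming to detect about 30% inhibition.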